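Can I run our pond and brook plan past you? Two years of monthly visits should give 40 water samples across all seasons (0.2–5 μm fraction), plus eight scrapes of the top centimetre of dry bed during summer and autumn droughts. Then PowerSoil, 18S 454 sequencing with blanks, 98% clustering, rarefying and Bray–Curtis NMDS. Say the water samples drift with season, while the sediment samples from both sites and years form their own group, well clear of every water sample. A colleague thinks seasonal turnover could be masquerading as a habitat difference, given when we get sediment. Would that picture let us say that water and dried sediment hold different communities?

Bray–Curtis compares the relative abundances of your sequence clusters, and NMDS places samples with similar compositions near each other. Neither uses dates or habitat labels, so any seasonal effect has to show itself in where the samples fall. Your two years of water samples therefore give you a map of how far season alone moves the community.

Your colleague's question is reasonable, since all the sediment comes from summer and autumn. For season to explain the split, though, the sediment would have to be carrying the ordinary warm-season water community. It should then sit among or beside the summer and autumn water samples, including those taken just before drying and just after refilling. In the picture you describe, it is clear of all of them, and the same separation recurs at two sites in two years. You cannot sample water while the bed is dry, but season would have to produce a sudden jump confined to exactly those dry visits, at both sites, while causing only drift the rest of the time. Drying is by far the better explanation.

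So yes, you could say that the water and dried sediment hold different communities, naming them as you sampled them: the 0.2–5 μm plankton and the bulk top centimetre of dry bed. That wording describes the difference without assigning all of it to drying, since the sediment also includes larger organisms and resting stages.

For the write-up, colour the ordination by season, use symbols for habitat and site, and report the stress. Give the Bray–Curtis values between sediment and the summer and autumn water alongside those among the water samples themselves. That puts a size on the difference and answers your colleague directly, using data you already plan to collect.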